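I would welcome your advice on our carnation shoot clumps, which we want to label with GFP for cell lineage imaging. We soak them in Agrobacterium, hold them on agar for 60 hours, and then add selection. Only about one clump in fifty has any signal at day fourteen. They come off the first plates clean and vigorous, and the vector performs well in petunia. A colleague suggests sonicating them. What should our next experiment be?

Run a co-culture time course on barely moist filter paper before you injure the tissue. Clean, vigorous clumps with little signal may simply need longer with the bacteria. Impatiens bud clusters behave that way: the standard two or three days achieves almost nothing, while six or seven works. On that tissue, nearly dry paper holds off overgrowth for up to ten days.

Inoculate as before and remove the free liquid. Put ten clumps in each 100 mm dish on paper carrying about 40 µL of inoculation medium, with no agar underneath. Keep them dark at 24°C, and move four dishes to selection on each of days three, five, six, seven and nine. Watch for dehydration throughout.

On day fourteen after inoculation, divide fluorescent clumps by clumps inoculated, and log browning and overgrowth. Repeat, then take the earliest transfer day that approaches peak expression and still regenerates well.

I cannot promise that carnation will follow impatiens, where the evidence is itself slim. Peony, for instance, prefers about three days, so let your plates decide.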